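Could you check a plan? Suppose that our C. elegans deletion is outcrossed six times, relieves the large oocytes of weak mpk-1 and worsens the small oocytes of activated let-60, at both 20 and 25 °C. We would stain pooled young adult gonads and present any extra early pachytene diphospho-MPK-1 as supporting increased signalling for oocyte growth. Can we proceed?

Reading function from an activation mark always makes me pause, because the mark can rise while a later step fails. To mislead you, though, it has to part company with the outcome. That happens with rskn-1 loss, which adds staining in the loop yet suppresses activated Ras and enhances weak mpk-1.

Your deletion has the opposite interactions, those expected from losing an inhibitor, and they concern the very output you mean to describe. Early pachytene is also where premature activation is linked to small oocytes. Go ahead with the staining, and interpret an increase there just as you propose.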